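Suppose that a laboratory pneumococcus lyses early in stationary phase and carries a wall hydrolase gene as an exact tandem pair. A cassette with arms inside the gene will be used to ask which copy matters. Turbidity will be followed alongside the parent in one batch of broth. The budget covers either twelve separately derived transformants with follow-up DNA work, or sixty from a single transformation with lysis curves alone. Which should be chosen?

Although lysis is notoriously sensitive to the medium, the shared broth and parental control take care of that. The choice turns on the experimenter's lack of control over which of two sites gets changed. Where the allocation is left to the cells, it cannot be assumed to behave like a coin toss, and a big sample may be as one-sided as a small one.

Sixty early-lysing clones could thus be sixty insertions in a hydrolase copy that has little effect. The agreement among their curves would make redundancy look secure, although the other copy might be wholly responsible.

The twelve are the better purchase, provided that the DNA work identifies each insertion. Recovery of knockouts from identical repeats can be severely unbalanced, and can omit the copy that drives the trait. Since the cause is unknown and the evidence slender, the balance has to be determined for each new locus.

A primer beyond the insertion site is paired with an external primer to examine the first copy, and with a junction-spanning primer to examine the second. Retention of the duplication is also confirmed. If both mutants are found, their lysis curves answer the question. If only first-copy mutants are found and they lyse on time with the parent, only that copy has been shown dispensable. The second should then be investigated with reporters carrying no promoter, the native promoter, or the junction plus promoter, with growth monitored in case a burdensome reporter distorts the comparison.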